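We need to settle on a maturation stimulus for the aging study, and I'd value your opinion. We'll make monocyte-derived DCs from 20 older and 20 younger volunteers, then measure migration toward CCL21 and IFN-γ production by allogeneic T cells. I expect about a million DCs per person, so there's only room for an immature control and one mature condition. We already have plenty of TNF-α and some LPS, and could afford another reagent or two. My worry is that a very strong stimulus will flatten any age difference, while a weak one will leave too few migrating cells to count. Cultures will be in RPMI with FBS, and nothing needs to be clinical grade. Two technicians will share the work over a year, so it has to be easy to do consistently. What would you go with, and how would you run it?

I'd use TNF-α with the IL-4 washed out, since continued IL-4 lowers CCR7, migration and T cell IFN-γ. If migration is still weak, adding PGE2 makes the cells respond well to CCL21. It does suppress IL-12, so expect moderate IFN-γ. LPS plus IFN-γ is better if Th1 priming matters most, but usually gives poorer migration.

Culture CD14-selected monocytes for five days in GM-CSF (50 ng/mL) and IL-4 (20 ng/mL). Wash twice, keeping the floating cells, replate in GM-CSF without IL-4, then give half TNF (10 ng/mL) for 48 hours. Pilot 2.5, 10 and 25 ng/mL TNF, with and without PGE2 (1 µg/mL), on three or four spare donors and choose the mildest condition giving reliable migration. Add IL-1β (10 ng/mL) only if all are weak.

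Load 50,000 DCs per 5 µm insert, in duplicate with and without CCL21 (250 ng/mL), and count with beads after three hours. For IFN-γ, culture 10,000 washed DCs with 100,000 T cells in triplicate for five days. That uses 460,000 DCs across both conditions, leaving room for losses and phenotyping.

Reserve one FBS lot, freeze single-use reagent aliquots, and bank T cells for the whole study, ideally testing two responders separately because HLA mismatch adds noise. Have each technician use the same washes and process older and younger donors together, so that operator and season can't masquerade as age.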